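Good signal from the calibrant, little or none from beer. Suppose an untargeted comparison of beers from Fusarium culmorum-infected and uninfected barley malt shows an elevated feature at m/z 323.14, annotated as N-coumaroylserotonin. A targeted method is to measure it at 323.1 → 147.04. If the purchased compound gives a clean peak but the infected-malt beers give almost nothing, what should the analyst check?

Check the identity of the feature first. In small-scale lager made from heavily inoculated barley, it has the formula of N-coumaroylserotonin, C19H18N2O3, and a similar spectrum, yet it is a different compound. Its acyl ion is m/z 131.05, whereas the standard yields 147.04, and the two elute at different times. A transition sees only molecules that produce the selected fragment. Rechecking the accurate precursor mass will not help, because isomers share it.

To diagnose the fault, acquire full product-ion spectra of 323.14 across the whole gradient, using extract with and without added standard. Note whether the native peak coincides with the added one and which acyl ion each produces.

A separate native peak with 131.05 means that the method targets the wrong compound. Change the annotation to a putative oxygenated cinnamoyl-serotonin derivative. The first replacement to try is 323.1 → 131.05 at the native retention time. Test whether it is sensitive and selective enough on beers from both infected and uninfected malt before running a series.

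If the native peak agrees with the standard in retention and diagnostic fragments, keep the transition and continue with ordinary troubleshooting.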